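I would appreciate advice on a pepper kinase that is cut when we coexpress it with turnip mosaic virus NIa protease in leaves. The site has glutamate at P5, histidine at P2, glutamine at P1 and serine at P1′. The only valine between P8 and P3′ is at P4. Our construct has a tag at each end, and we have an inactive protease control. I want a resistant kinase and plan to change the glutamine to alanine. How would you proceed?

Go ahead with the single substitution. It can fall short when a second valine sits at P5, probably because that valine serves as P4 for a cut one residue upstream, with the new alanine as P1′. Your P5 is glutamate. With no other valine nearby, moving the cut one or two residues either way never puts valine at P4, so there is no reason to change the histidine as well.

Make the P1 alanine mutant in your existing construct and verify it by sequencing. Express it alongside the wild type, pairing each with active and inactive protease, and harvest everything at the same time. Probe for both tags, since one cleavage product may accumulate poorly. Separately expressed fragments will help you identify the bands.

The wild type should give its usual products with the active enzyme. If the mutant is well expressed and gives no protease-dependent fragments with either tag, report it as resistant under those conditions. Base that call on the fragments, because full-length kinase can remain even when some is cut.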